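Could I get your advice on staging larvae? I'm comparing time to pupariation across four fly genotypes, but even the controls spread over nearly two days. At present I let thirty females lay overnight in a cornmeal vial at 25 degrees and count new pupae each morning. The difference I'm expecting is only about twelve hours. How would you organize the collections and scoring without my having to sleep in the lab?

Stage from hatching and fix the density, since overnight laying and crowding both add spread. Cage about 100 females on yeasted juice agar, discard the first hour's plate to clear retained eggs, then collect for three hours. Next day, clear early hatchlings and pick larvae hatching over the following two hours, 30 per vial, five vials per genotype.

Daily counts can't resolve twelve hours well, so set up two cohorts, picked at 8 am and 8 pm. From about three days after hatching, score at 8, 12, 4 and 8, marking pupae on the wall. Each cohort covers the other's night. Alternatively, a time-lapse camera in the incubator saves your evenings.

Compare median pupariation times with vials as replicates, and repeat on three separate collections.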